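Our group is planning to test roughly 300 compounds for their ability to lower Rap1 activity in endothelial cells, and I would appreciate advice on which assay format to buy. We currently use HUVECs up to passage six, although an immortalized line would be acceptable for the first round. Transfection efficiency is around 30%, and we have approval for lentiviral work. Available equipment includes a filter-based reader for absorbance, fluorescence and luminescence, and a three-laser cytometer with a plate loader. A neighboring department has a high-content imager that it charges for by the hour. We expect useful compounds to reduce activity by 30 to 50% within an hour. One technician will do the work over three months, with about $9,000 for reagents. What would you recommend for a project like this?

I would use a live-cell split luciferase assay, such as NanoBiT, measuring Rap1 binding to the RalGDS Ras-binding domain. It suits your reader, and 300 compounds in duplicate need only about eight 96-well plates. Expect to buy the vectors and substrate but build the reporter yourselves.

1. In weeks 1 to 5, make a stable TERT-immortalized endothelial line by lentivirus. Tag Rap1 at its N terminus to preserve membrane targeting, and keep expression low. Compare tag pairings transiently first.
2. In weeks 6 and 7, validate with Rap1GAP expression as the low control and the Epac activator 8-pCPT-2'-O-Me-cAMP-AM, around 1 to 10 µM, as the high control. Aim for a Z' of at least 0.5. If resting activity is near the floor, screen with submaximal stimulation so that a 30% drop is visible.
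3. In weeks 8 and 9, screen at 10 µM in 0.1% DMSO, using confluent cells in white plates. Read before dosing and for an hour afterward, normalizing to each well's baseline and then to vehicle. Run the duplicates on different days.
4. Use the remaining time for dose responses, viability and a counterscreen against an unrelated NanoBiT pair, which catches luciferase inhibitors. Confirm the best five to ten by RalGDS pull-down of endogenous Rap1 in HUVECs.

Pending quotes, allow roughly $2,500 for constructs and virus, $2,000 for substrate and plates, $1,500 for culture and $1,500 for confirmation, leaving $1,500 spare.

A Rap1 FRET sensor on the imager is better if you can obtain a validated line or need spatial information, but ratio changes are small, and standard CFP/YFP pairs recombine in lentivirus. If the reporter fails validation, consider a plate-based active Rap1 ELISA, testing one kit first and screening single wells to contain the cost. Pull-downs are too laborious for the full set, and I would avoid cytometry because detaching endothelial cells itself changes Rap1 activity.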